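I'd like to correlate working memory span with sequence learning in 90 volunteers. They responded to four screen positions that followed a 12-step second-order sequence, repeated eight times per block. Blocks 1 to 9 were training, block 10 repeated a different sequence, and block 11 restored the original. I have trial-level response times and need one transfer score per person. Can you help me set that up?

Make that score the initial cost. Volunteers begin accommodating a new sequence by its second or third cycle, so a small whole-block effect could mean either weak learning or quick adjustment. Using block 11 as a baseline can reduce it further, because switching back takes a few cycles too.

Using correct responses only, compute four medians per person. A covers trials 3 to 26 of block 10, as the first two are unpredictable, and B covers its last 24 trials. C and D cover the corresponding windows in block 9.

Initial cost is A − D, or A − C if breaks affect how training blocks begin. Adaptation is (A − B) − (C − D). Keep block 11 for a separate look at recovery.

These windows are provisional, being drawn from a little eye-tracking evidence, so plot blocks 9 to 11 cycle by cycle. Report the whole-block effect too, and use it instead if block 10 is level. Before correlating with span, check split-half reliability, since so few trials may rank people poorly. Even a reliable initial cost is not a pure measure of sequence knowledge.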